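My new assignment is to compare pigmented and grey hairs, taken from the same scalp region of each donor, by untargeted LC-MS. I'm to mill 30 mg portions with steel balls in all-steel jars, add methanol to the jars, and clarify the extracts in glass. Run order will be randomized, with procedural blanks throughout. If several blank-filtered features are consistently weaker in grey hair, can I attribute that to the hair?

Differences between people would be the standard worry, but each donor supplies both colours.

I do pause at extracting in the vessel used for grinding. When a polymer wall gets scratched, solvent can strip contaminants from it. With hair in plastic milling tubes, that raises the background and can depress real signals, which is why the powder is normally moved out dry and reweighed.

But that requires plastic for the balls to hit, and these jars are steel throughout. There is no scratched polymer for the methanol to extract, so a transfer would only cost me powder.

I'll add the solvent directly to the jars, normalize to the dry mass loaded, and compare within donors. If the differences survive correction for multiple testing, I can report them as differences between grey and pigmented hair.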